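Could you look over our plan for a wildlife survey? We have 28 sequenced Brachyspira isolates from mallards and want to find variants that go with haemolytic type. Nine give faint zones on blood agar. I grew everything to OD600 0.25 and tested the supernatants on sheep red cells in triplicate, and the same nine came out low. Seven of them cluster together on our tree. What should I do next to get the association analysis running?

Retest the nine from denser cultures first, beginning with the two outside the cluster and one inside it. In B. hyodysenteriae, an isolate can look weak on agar and at OD600 0.25, yet equal the strong reference at 0.55. Triplicates at 0.25 cannot reveal this. Its frequency is unknown, and only retesting will show whether your duck isolates behave similarly.

Check with pilot growth curves that 0.25 and 0.55 give early and later harvests. Collect independent cultures within about 0.05 of each target, with a strong reference and weak control matched at both. Test supernatants on washed sheep erythrocytes alongside sterile broth and detergent, diluting if lysis saturates. Percentage lysis is 100 × (sample − broth)/(detergent − broth), using absorbances.

Compare with the reference at each density, correcting for multiple comparisons. Keep the weak label only for isolates clearly lower at both. Call any that catch up strong and density dependent, and run the association with and without them. One false weak label can erase a marker that otherwise separates the groups perfectly.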